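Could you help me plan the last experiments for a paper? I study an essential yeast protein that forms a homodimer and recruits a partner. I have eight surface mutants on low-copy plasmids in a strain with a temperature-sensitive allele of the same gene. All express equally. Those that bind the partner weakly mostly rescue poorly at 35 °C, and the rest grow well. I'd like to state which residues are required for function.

Your priority is to test all eight with the host's protein gone. It may survive at 35 °C and keep the partner from weak binders, understating their function regardless of equal expression. It may also dimerize with faulty mutants and make them look healthy.

1. Build a deletion strain supported by wild type on a URA3 plasmid. Introduce your existing constructs and select for loss of that plasmid on 5-FOA. Use doxycycline shutoff to study mutants that prove inviable.
2. Verify removal with a blot that tells resident from mutant protein.
3. If possible, add a partly defective mutant with normal binding. It should behave alike in both strains.
4. Measure growth and activity at 25 °C and 35 °C to reveal heat sensitivity, comparing strains at matched temperature.
5. If weak binders selectively recover, put the temperature-sensitive protein back to test for competition.

Base your claims on defects seen without resident protein, including newly uncovered ones. The evidence for these effects is limited and differs among labs, so check both for your protein.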